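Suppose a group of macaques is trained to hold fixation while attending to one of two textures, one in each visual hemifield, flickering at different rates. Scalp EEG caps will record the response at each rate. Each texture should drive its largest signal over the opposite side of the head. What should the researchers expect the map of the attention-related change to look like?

Let U(e) be the evoked power at electrode e when a texture is ignored, and let D(e) be the change with attention.

1. Attended power is A(e) = U(e) + D(e).
2. Pooling the conditions equally gives P(e) = U(e) + D(e)/2.
3. When D is small relative to U, the maximum of P is set mainly by U.
4. If attention multiplies power everywhere by one factor, D peaks there too. Nothing in the measurement requires this, so selecting the largest P can miss D.

The response map therefore cannot predict the attention map. In adult human scalp current density, with constant lower-field tags of 10 Hz left and 12 Hz right, the two do separate: responses peak contralaterally and the attention gain appears ipsilaterally. In macaques, such a separation is a possibility to check.

It follows that D must be estimated everywhere. Compute A − U for each animal, tag and electrode. Group neighbouring electrodes whose t values pass a preset threshold in the same direction, and sum those values. Compare the sums, two-tailed, with the most extreme clusters obtained by randomly flipping the sign of each animal's map. Use this whole-scalp cluster-based permutation test to look for the effect.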